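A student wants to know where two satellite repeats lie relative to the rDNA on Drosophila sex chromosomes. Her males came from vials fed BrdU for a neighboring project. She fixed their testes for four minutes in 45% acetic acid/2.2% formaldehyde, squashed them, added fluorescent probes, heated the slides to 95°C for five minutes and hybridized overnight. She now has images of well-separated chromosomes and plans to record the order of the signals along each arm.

**1. In what kind of experiment does this fixative cause misleading signal?**

It causes trouble in chromosome orientation FISH (CO-FISH), where probes must bind only where a BrdU-containing strand has been nicked and digested. Even a few minutes in 45% acetic acid can allow hybridization without BrdU, probably because acid-induced breaks let exonuclease III attack either strand. Squashes for that assay should be fixed in 13% acetic acid/4% formaldehyde for 4–5 minutes.

**2. Does that concern apply to her slides?**

No, because she heated them to 95°C. This is ordinary DNA FISH, in which both strands are deliberately made available to the probes. Nothing depends on selective strand removal, and the BrdU in the food plays no part in the readout. Her fixative is suitable.

**3. How should she proceed?**

She should map the repeats from the images she has. She can identify each chromosome by its shape and DNA staining, locate the centromere, and confirm the signal order across several spreads. Signal on both sister chromatids is expected.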